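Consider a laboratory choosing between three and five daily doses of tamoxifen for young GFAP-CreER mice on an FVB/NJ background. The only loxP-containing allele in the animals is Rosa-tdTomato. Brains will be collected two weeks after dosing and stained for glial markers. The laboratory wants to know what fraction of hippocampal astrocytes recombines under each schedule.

Glial staining answers this question. A wider search matters when a driver will delete a new combination of tumor suppressors, because one GFAP-CreER line also reaches rare skin endothelial cells and gives angiosarcoma when Pten, Trp53 and Ptpn12 are lost together. These mice, however, only switch on a reporter, and labeled vessels would not alter a fraction calculated among astrocytes. Identify astrocytes by their marker in matched hippocampal sections, divide the tdTomato-positive number by the total for each mouse, and compare the two schedules.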